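Whatever travels with a sample can hinder the reaction meant to detect it. DNA purified from sheep nasal swabs, for instance, can inhibit a PCR test so strongly that diluting it tenfold reveals more infected animals. Abundant background DNA may be responsible.

Likewise, an enzyme that opens hairpin-shaped DNA adapters before sequencing works poorly when added straight to the preceding reaction, probably because of some unidentified leftover. Purifying the DNA first restores cutting. In both cases, the target is present but its surroundings hide it.

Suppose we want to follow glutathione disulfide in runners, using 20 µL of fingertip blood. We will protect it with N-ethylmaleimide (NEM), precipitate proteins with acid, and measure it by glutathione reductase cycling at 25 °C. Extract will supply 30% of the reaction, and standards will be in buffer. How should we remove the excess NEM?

Here too, much of a sensitive reaction consists of processed sample. Anything that processing leaves behind can slow it, while clean standards run freely. The reductase corresponds to the DNA enzymes, and the solvent used to remove NEM is a potential leftover. The runners' values would read low, and resting levels might disappear into the blank. Dilution, which rescues the swabs, would spend signal we can hardly spare.

The choice of solvent matters greatly. Customary dichloromethane roughly halves the rate, probably because some dissolves in the extract, and chloroform and ethyl acetate cost more. Octanol barely dissolves in water and preserves about 95%. Shake the acid supernatant with five volumes of 1-octanol for two minutes, spin, and discard the upper layer. Extract three times in all, neutralize without evaporating, and process the standards identically.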